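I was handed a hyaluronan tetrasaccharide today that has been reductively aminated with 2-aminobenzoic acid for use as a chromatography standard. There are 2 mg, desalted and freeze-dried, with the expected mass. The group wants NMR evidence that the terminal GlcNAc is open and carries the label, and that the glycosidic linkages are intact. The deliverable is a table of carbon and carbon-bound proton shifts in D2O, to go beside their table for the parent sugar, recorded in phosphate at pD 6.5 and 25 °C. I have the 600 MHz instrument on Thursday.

Do I need to spend any of that time choosing the pH? With this label, that matters when the aniline NH and the opened GlcNAc's amide NH must both supply restraints. The aniline proton seems to exchange quickly even in mild base, so that job calls for a screen in H2O up to about pH 10, with 9.4 as the leading candidate.

My table, though, covers carbons and carbon-bound protons in D2O. Both NH sites will be deuterated, and none of the protons I need exchanges with solvent. Alkaline conditions would gain me nothing and would complicate the comparison with the parent. Matching the existing conditions matters most, so I will do a routine assignment.

1. I will freeze-dry the sample once from D2O and dissolve it in the same phosphate buffer at pD 6.5, using the same shift reference as for the parent.
2. I will record a 1D spectrum at 25 °C to check purity, and integrate the four aromatic protons against the acetyl methyls to confirm one label per chain.
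3. I will trace each residue with COSY and TOCSY, then assign the protonated carbons with a multiplicity-edited HSQC.
4. I will check that the reducing-end alpha and beta anomeric signals have gone and that a nitrogen-bound methylene has appeared. Together these establish the opened, reduced residue.
5. I will run an HMBC to connect that methylene to the aromatic ring, assign the remaining carbons, and confirm each glycosidic linkage. If overlap hides a correlation, a ROESY can add supporting evidence.
6. I will list the shifts beside the parent's. I expect the large changes to cluster at the labeled end, and if distant residues move, I will recheck pD, salt and referencing before interpreting them.

One sample at pD 6.5 should cover the whole request.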